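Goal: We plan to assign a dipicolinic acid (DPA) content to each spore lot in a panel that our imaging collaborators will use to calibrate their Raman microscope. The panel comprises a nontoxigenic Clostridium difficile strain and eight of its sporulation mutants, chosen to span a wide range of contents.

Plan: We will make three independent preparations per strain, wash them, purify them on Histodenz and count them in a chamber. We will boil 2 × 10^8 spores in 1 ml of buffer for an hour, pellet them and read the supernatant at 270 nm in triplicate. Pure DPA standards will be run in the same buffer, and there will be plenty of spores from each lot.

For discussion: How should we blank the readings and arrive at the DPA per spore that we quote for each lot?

A buffer blank would be enough if DPA were the only thing leaving our spores that absorbs at 270 nm. But an hour of boiling can also release nucleotides, RNA fragments and protein, and any Histodenz that survives washing absorbs there too. This may be a modest error in the wild type, but in a mutant with little DPA it could be most of the reading. Our collaborators would then inherit a calibration whose low end is too high, while their Raman bands respond much more specifically to DPA.

Our replicates would not reveal this, since three preparations of one mutant could carry much the same background. Nor would pure standards, which contain none of it. Supernatant from unboiled spores is a tempting blank, but it misses whatever heat releases. A DPA-free mutant, if we have one, comes closer, but it could only stand in for the others if they all shed the same material. Strains with altered coats, cortices or cores give us little reason to expect that.

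Counting worries us less. A chamber counts spores whether or not they germinate, so germination defects will not distort the denominator. Histodenz may select the denser spores of a strain, but that is harmless here because we are assigning values to the very lots that will be imaged. We also have enough material to measure each lot properly.

We should therefore keep the boiling step, but separate the supernatants by reversed-phase HPLC in an acidic mobile phase and integrate the DPA peak at 270 nm. The acid also strips calcium from DPA, so samples and standards are measured in the same form. Buffer carried through the boil serves as the blank, and each peak is measured above its own local baseline. We convert area to concentration with the standards, multiply by the 1 ml extraction volume and divide by 2 × 10^8, so that 100 µM corresponds to 0.5 fmol per spore. Each lot gets its own value, with an uncertainty that includes counting.

As precautions, we should confirm that the peak's spectrum matches pure DPA in the poorest lots, and extract one pellet per strain again to check that release was complete. We cannot yet say how large the background is, but we are fairly sure that a single blank would not serve all nine strains.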